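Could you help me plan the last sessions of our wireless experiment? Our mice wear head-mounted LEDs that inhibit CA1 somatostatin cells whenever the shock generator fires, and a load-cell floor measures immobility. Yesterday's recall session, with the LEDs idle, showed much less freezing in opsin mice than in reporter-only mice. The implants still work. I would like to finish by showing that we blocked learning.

First, switch those LEDs back on. Inhibition paired with shock can become a requirement for retrieval, so yesterday's session may have missed an existing memory.

Give every mouse shock-free sessions in the conditioning box and an unfamiliar box, in counterbalanced order, because either could reveal recovery. Record two unlit minutes, three at training settings, and two unlit. Compare the rise from baseline against reporter-only mice and opsin mice shocked without illumination. Reversible freezing specific to the paired group means learning occurred. Findings elsewhere are mixed, so verify this with your implants.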